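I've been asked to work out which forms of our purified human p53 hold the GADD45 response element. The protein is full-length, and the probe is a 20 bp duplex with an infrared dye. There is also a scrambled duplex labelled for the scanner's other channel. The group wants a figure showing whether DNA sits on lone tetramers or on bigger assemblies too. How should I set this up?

I need a size and a DNA signal for the same band. A native shift would leave me guessing how many tetramers each complex contains. Cross-linking followed by SDS-PAGE would give apparent sizes, though my instinct says the probe would fall off, since glutaraldehyde hardly reacts with duplex DNA.

For p53, that instinct is wrong. A short duplex stays with the mildly fixed protein in a cold SDS gel and shows up at the single, double and triple tetramer. My protein and probe fall within what is established, so one gel can do both jobs.

I'll put 2 µg p53 and 200 ng probe in 50 µl, with a second tube lacking DNA. They get 5 minutes on ice and 15 minutes at 25°C. Then I'll add 5 µl of freshly made 0.25% glutaraldehyde, roughly 0.025% final, and allow 20 minutes at 25°C.

The habit to watch is reaching for the heat block. The DNA might be tethered or caged by fixation, or the protein might simply stay folded enough to keep binding it. To be safe either way, I'll load without heating, give every tube the same time in SDS, and keep the gel cold. That means a 4–12% MOPS SDS gel with size markers, run at 150 V and 4°C for about 3.5 hours. I'll scan for dye first and stain for protein afterwards.

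When I read it, I should expect upper protein bands even in the lane without DNA, so only dye counts as evidence of binding. Nor does dye alone show sequence recognition, because nonspecific DNA marks the single tetramer and, weakly, the double. I'll add a reaction in which the GADD45 and scrambled duplexes compete, and compare the two channels.

The figure will be the dye scans aligned with the stain of that same gel. I'll book space in the cold room.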